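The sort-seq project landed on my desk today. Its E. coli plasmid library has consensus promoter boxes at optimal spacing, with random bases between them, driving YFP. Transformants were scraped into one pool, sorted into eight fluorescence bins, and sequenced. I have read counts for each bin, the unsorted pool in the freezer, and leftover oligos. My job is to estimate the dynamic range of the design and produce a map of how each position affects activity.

It is tempting to go straight to mean fluorescence per variant, but the sorter only saw cells that grew after transformation. A nearly optimal promoter design can lose most of its members at that stage. Deeper sequencing won't give me fluorescence for those. A motif that permits survival by damping transcription could also fill every bin, so comparing top and bottom bins would miss it.

My priority is therefore a pair of reference libraries. One will have a suboptimal 15 bp spacer, and the other will hold the random region with no boxes. I'll build both beside the original, in replicate, with matched DNA inputs and competent cells. Before pooling anything, I'll plate measured fractions and divide the original's colony yield by each reference yield. A drop beyond replicate noise suggests selection.

Next I need sequences from at least several dozen unsorted clones per library. A motif with k specified bases at one position should occur at 1/4^k by chance, and the promoterless library will show whether synthesis skewed that expectation.

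I'll also rebuild with a weaker ribosome binding site, including our best promoter, recloned, as a benchmark. Stronger variants appearing only then would implicate protein burden. An unchanged top end would not establish a maximum, since the cost could come from transcription or the transcript.

Before interpreting any overrepresented motif, I'll hold it constant in a fresh random library and see whether output falls.

The evidence for this kind of loss is limited to one host, vector and reporter, so my controls must decide. If counts and composition agree, the normal analysis can proceed. If they don't, I'll label the map as describing survivors and give the highest recoverable activity as a lower bound. Repressing until the sort, moving to single copy, or using an unrelated reporter might restore the range, but these are untested fixes. I'd accept one only if it brought both counts and composition near the references.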